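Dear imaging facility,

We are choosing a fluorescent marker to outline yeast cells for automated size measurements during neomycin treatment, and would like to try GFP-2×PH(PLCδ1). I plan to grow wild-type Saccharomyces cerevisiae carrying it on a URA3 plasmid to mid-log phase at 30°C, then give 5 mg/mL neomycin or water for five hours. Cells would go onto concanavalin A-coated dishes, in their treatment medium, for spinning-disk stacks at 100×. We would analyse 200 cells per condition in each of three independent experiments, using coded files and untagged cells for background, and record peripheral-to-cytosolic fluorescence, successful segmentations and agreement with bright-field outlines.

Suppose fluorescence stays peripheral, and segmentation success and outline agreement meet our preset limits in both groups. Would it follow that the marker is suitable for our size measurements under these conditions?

Neomycin does more than act on ribosomes: it is a polycation that binds PI(4,5)P2, the same lipid that holds this PH domain at the plasma membrane. We could therefore imagine the drug displacing the marker and degrading outlines in just the treated cells. To do that, however, it must reach the inner face of the membrane in sufficient quantity, and the concentration in the medium does not tell us how much enters intact yeast.

The proposed measurements test the consequence directly. If displacement mattered, we would see peripheral signal move into the cytosol, segmentations fail or outlines depart from bright field. We are supposing that none of these happens beyond acceptable limits after the full five hours. Some competition could still occur, but a slightly dimmer rim in the right place measures size adequately. Imaging in treatment medium also prevents washout from restoring localisation and giving false reassurance.

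Concanavalin A binds wall mannans, so it has no direct access to the marker's lipid, and walled yeast should flatten very little on it. Using water as the vehicle should cause no meaningful osmotic change at ordinary addition volumes. The drug itself amounts to roughly 5 to 8 mM, depending on its salt form, which is a small osmotic load for yeast.

The marker can sequester some lipid, and plasmid copy number will vary between cells. Both groups carry the same construct, though, and any loss of usable signal through impaired translation would show up in segmentation success. Autofluorescence from stressed cells is addressed by the untagged background and is unlikely to mimic a rim. Bright field includes the wall while GFP marks the membrane, so we expect a small offset, which the agreement limits constrain in both groups.

Yes, those results would support using the marker for size measurements in this strain at this dose and duration, and I would go ahead as planned. I am quite confident, because the main risk, displacement by neomycin, would have been tested directly.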